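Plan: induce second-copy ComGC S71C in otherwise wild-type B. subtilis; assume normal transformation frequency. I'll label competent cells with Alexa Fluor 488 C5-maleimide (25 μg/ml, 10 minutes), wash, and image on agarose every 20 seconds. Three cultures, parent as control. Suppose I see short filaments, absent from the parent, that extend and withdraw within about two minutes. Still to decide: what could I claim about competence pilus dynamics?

Let's start with whether S71C gives us faulty pili. Normal transformation shows that the variant does not seriously poison uptake, although native ComGC could be covering for it. The movies add what we need: a badly folded subunit would tend to be excluded or stall assembly, and aggregates would not extend and withdraw. With the filaments absent from the parent, a serious assembly defect is unlikely. Subtler effects of the dye or extra subunit on speed and length remain possible.

Could we mistake bleaching or movement out of focus for withdrawal? Bleaching dims the whole filament and cannot explain extension, while pivoting usually changes its angle or sharpness. Progressive shortening towards a fixed base on agarose is good evidence of retraction. Sampling every 20 seconds gives us about six frames per cycle, enough to see both phases, though brief events and pauses will be missed.

So we can claim that B. subtilis makes dynamic ComGC-containing competence pili that extend and retract within about two minutes, in a strain that transforms normally. We should report rates as approximate values for this labelled strain. The behaviour fits a role in DNA capture, but showing that a particular retraction pulls DNA in would require imaging labelled DNA too.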